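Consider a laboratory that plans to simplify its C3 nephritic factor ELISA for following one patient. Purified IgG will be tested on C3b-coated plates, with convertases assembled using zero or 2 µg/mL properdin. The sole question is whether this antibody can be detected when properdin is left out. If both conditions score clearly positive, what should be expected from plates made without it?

Scoring a signal as positive at one low dose of a modifier can hide considerable suppression. For nephritic factors, this makes inhibited antibodies look independent: properdin probably competes with them, yet often leaves binding above cutoff at 2 µg/mL. Naming the subtype therefore takes functional testing with and without properdin, supported by a binding titration.

This antibody might well be inhibited, but that possibility cannot change the answer sought. The well with no properdin directly tests the proposed conditions, and a positive result there shows detectable binding whichever subtype is responsible. The laboratory should expect the same IgG to be positive on the simplified plates. It can omit properdin, retain its usual blanks and healthy-donor cutoff, and report convertase-binding antibody without further experiments.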